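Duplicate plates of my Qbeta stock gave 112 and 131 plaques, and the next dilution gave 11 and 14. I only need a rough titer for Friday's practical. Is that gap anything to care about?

No, that's ordinary counting noise. A count near 120 has a standard deviation of about 11 from chance alone, so 112 and 131 agree well, and 11 and 14 are just what you'd expect from a further tenfold dilution.

Take the mean of the higher pair, about 120, and divide by the volume plated in mL and by the dilution. For example, 0.1 mL of a 10⁻⁷ dilution would give 1.2 × 10¹⁰ PFU/mL. Keep the stock in the fridge, make fresh dilutions on Friday, and have the class plate that same dilution and one on either side. Use an actively growing F⁺ or Hfr host at 37 °C, since Qbeta needs F pili to infect.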